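In mouse heart fixed overnight and cryosectioned, adding 0.8% acetic acid to 3% glyoxal cuts N-cadherin signal-to-noise severalfold with at least one antibody, to about the level of overnight paraformaldehyde (PFA). Glyoxal recipes for brain and cultured cells often include this acid, so copying them can cost you glyoxal's whole advantage for this stain.

**What should I use instead?**

Mix 7.5 mL of 40% glyoxal with 92.5 mL of PBS to make plain 3% glyoxal. Perfuse the heart and fix it overnight at 4 °C. Leave out both acid and ethanol, although 20% ethanol costs only about 10–30% of signal-to-noise.

One workable way to continue is to cryoprotect in 15% and then 30% sucrose, overnight each, and permeabilize sections for one hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

**Would the stronger brain recipe help?**

No. Compared with PFA, 9% glyoxal with 8% acetic acid shrinks the muscle fibers. It also stains poorly and reportedly makes hearts brittle.

**Does every target respond alike?**

No. Connexin-43 also suffers with 0.8% acid, though the size of its loss is less certain. SERCA2, phospholamban and myosin lose only about a fifth of their signal-to-noise, which stays above that of overnight PFA. However, automated sarcomere organization scores for myosin and phalloidin-stained actin fall severalfold when acid is the only additive.

Plain glyoxal gives better signal-to-noise than overnight PFA for all these targets, and a stronger signal for the nerve marker TUJ1, but offers no clear gain for periostin or VE-cadherin. Myosin signal still halves about 5 µm into a thick section.

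**Why does the acid hurt?**

The cause is unproven. Acetic acid might impair antibody binding, or a night at very low pH might denature or extract proteins. Plain glyoxal is a sound start either way.

**What if my tissue or protocol differs?**

Acid reportedly helps in brain and cultured cells, so an established recipe is a reasonable start there. The penalty is unproven in other tissues, with brief fixation, or with pH adjusted to 4–5, so check before relying on acid in those cases.

Fix matched pieces of one sample, for your usual time, in plain 3% glyoxal and in the acid recipe you intend to use, including any pH adjustment. Stain your target and compare its pattern and its signal against nearby background at identical imaging settings. If the acid recipe clearly wins, confirm that in more samples and use it. If plain glyoxal wins or ties, leave the acid out.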